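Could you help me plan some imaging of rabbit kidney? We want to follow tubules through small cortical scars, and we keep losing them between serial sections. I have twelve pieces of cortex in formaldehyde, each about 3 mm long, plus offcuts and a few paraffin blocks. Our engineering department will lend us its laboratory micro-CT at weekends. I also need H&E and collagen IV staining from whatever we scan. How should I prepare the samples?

Spend your first weekend on a slim core from one of those blocks, left unstained. Simply scanning the block on default settings would probably bury the faint difference between tissue and wax in noise. You need the small diameter, a long acquisition, drift correction and phase retrieval. The last two can improve contrast-to-noise by around an order of magnitude, and even nuclei can become visible in kidney.

Labs have had mixed success, so section that core, stain it and see whether the scan shows the same tubules. If it does, scan the rest in paraffin.

Only if it falls short would I freeze-dry. Protein against air gives about three times the density step of protein against wax. In liver, which can be stubborn in paraffin, this reveals the microanatomy and still allows both your stains. That evidence is thin and mostly qualitative, so you would have to validate it for kidney.

Use the offcuts to choose acid strength, timings and scanner settings, and ask whether your lyophiliser can take ethanol. Reserve a neighbouring piece for ordinary processing.

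Acidify the fixed samples with acetic acid, rinse in phosphate-buffered saline, and desalt in ultrapure water. Skip eosin, since heavy staining restricts later work. Dehydrate in ethanol, snap-freeze, and lyophilise until the weight stops falling. Secure each sample in a closed, dry, thin-walled tube so that it cannot move, letting no adhesive or wax into its pores.

Scan dry, with several voxels spanning a tubule lumen. Your voxel size is the effective detector pixel size multiplied by the source-to-sample distance and divided by the whole source-to-detector distance. Afterwards, rehydrate, embed in paraffin, cut and stain. Check the antibody against your reserved piece, and match slides to scans using vessels, expecting some distortion.

Measure everything before and after drying. Liver largely keeps its architecture but can fall to about 30% of its volume, or two-thirds of its length, and kidney may differ. Inspect for cracks and ice damage, which could pass for broken tubules.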